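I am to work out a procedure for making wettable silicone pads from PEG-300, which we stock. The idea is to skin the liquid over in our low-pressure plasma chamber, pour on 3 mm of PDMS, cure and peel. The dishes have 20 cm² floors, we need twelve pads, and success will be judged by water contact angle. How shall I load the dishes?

What strikes me is that a very thin solid has to form on a fluid and then endure having resin poured over it. If such a sheet crumples deeply enough to touch bottom, the contacts can probably act as feet. With more fluid below, it has nothing to stand on and may break up.

For PEG-400, the wrinkles reach about 20–50 μm down. Layers of 20–30 μm work, while those beyond about 50 μm leave faces near 115°, like ordinary PDMS. I can only suspect a similar limit for PEG-300, but a generous pour could make me reject a perfectly usable liquid.

So I will treat depth as the first variable. I'll measure the wrinkles on a trial skin and begin below half their height. If they resemble those on PEG-400, I'll try about 15, 25, 40 and 80 μm.

Each dish gets Ar/O2 activation, a weighing and about 2 g of liquid. I'll drain it under vacuum, mouth downward at about 35°, varying the time and weighing what stays. At roughly 1.12 g/cm³, 25 μm is about 56 mg, though liquid on the walls will inflate my estimate. I'll make the twelve pads at a residual mass that gives a closed, matte skin and low angles across the rinsed face.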